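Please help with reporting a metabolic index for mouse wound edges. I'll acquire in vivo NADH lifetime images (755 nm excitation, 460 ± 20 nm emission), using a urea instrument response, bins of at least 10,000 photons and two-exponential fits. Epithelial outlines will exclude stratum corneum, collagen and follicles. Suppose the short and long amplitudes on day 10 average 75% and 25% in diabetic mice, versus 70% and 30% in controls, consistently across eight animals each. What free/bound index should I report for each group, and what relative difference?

The usual index is the short-lifetime amplitude, assigned to free NADH, divided by the long-lifetime amplitude, assigned to protein-bound NADH. That gives 75/25 = 3.00 for diabetic mice and 70/30 = 2.33 for controls.

One might wonder whether two exponentials are enough, since epithelium contains NADH bound to many enzymes, along with NADPH and some keratin fluorescence. The two components are indeed averages over several species, but that is how this index is conventionally defined, and both groups receive the same fit. To create a false difference, another emitter would have to contribute substantially and unequally enough to move the amplitudes by five percentage points across animals. Your 440 to 480 nm window rejects collagen second-harmonic light and most flavin emission, while your outlines remove the main sources of keratin and collagen fluorescence. What remains should be dominated by NAD(P)H. With a measured instrument response, 10,000 photons is ample for a stable two-component fit, whereas a third component would mostly add uncertainty.

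The simple calculation stands. Report a day 10 free/bound NAD(P)H amplitude ratio (a1/a2) of **3.00 in diabetic wound edges and 2.33 in controls, making the diabetic index about 29% higher**. For the final table, calculate the ratio for each mouse and give the group mean and spread with n = 8; those means may differ slightly from the ratios of the averaged amplitudes.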